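A whole-cell assay of the signalling protein Rho is intended to show whether a regulator switches it off. In blood vessel cells, the regulator DLC1 does so at the bottom membrane, yet active Rho elsewhere keeps the total high. Microscopy restricted to that membrane exposes the suppression.

Purifying a protein complex can likewise miss remodelling by the enzyme Akt, which occupies very few copies. Capturing Akt itself retrieves just those copies for comparison. Each remedy narrows the sample to the part in which something happens.

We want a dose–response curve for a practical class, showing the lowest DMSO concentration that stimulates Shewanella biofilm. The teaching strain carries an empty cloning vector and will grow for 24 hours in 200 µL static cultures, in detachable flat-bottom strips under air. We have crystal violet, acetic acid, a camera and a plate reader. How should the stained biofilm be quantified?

The vessel holds two environments, and only one is expected to respond. Sampling both would flatten the response with material that ignores the treatment. The oxygen-poor bottom is the counterpart of the membrane or the Akt-bound copies, while the ring at the surface is the remainder. A combined curve could therefore put the lowest effective dose too high.

Anaerobic respiration can add biofilm mostly at the bottom, and an empty vector can expand the ring until a twofold effect disappears from view. Run the plasmid-free parent through the same doses, and photograph both regions first. If the ring dominates, put 50 µL of 30% acetic acid on the bottom, avoiding the walls. Leave it covered and still for 15 minutes, then transfer it into 50 µL of solvent. Dissolve the ring in 250 µL, read 100 µL of each fraction at 590 nm, and correct for blanks, dilution and extraction volume. This separation is untested, so pilot it. It should clear the bottom and spare the ring; otherwise, quantify the bottom from images.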